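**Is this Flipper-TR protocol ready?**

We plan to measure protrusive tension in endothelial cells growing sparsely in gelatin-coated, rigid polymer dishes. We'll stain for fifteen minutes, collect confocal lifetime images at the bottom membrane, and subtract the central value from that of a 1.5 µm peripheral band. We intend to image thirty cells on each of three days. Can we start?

**Best answer**

Your band sits where one compartment runs into another. When a method can't separate the two, the wanted one inherits the other's signal. In cell fractionation, small vesicles left in a supernatant make their enclosed cargo look like free cytosolic protein.

Your band probably catches free membrane curling away from the dish along with adhered membrane, so you could report protrusive tension in idle cells.

On glass, adhered membrane reads about 0.25 ns lower, and a 1–2 µm rim reads high regardless of actin activity. For your polymer that's only a suspicion, so run a pilot first. Compare the bottom membrane with plasma membrane about 3 µm higher. Also profile shape-matched cells arrested with 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632. If a rim remains, subtract their profile from the untreated one, and look beyond it for protrusion's roughly linear decay over about 10 µm.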